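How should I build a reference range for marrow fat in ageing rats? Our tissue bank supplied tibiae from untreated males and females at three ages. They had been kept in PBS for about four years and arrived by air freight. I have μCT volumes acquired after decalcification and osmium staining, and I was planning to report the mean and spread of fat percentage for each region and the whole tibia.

Numbers like yours arise when osmium binds lipid and software counts the bright voxels inside the marrow cavity. Any marrow that escaped beforehand goes uncounted. In mouse tibiae, proximal ruptures can follow prolonged storage and air travel, depressing proximal and total fat while sparing distal fat. The cause is unproven and rats may behave differently, but pooling damaged bones would drag your range downward, however good their distal staining.

Check by coding the scans and paging through the cross-sections before drawing contours. Record a rupture wherever a split cortex accompanies absent or protruding marrow. Young animals can have little proximal fat naturally, so a dark cavity is insufficient.

Next, divide each tibia at the tibia-fibula junction and calculate 100 × fat volume / marrow volume with a common threshold. This percentage cannot correct leakage, since the empty space still counts.

Within each age and sex, count ruptures and compare damaged with intact bones regionally. Build proximal and total ranges from intact specimens alone. Include undamaged distal regions from the others only if their values agree.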